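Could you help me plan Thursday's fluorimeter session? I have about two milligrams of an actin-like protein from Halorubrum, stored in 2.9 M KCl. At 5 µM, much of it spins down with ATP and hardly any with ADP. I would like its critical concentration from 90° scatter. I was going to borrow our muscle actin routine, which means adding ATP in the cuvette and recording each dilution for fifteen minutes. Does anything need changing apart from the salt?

Yes, bring PEG 8000 and allow three hours for assembly. A protein like yours can spin down well yet give a flat optical trace unless the solution is crowded, so the muscle routine could waste your stock.

1. Exchange into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.
2. Before Thursday, test your top concentration with and without 17.6% PEG, using 3 mM MgATP. Run ADP and no-protein partners for each. This is the step that matters most, because the recipe has only one protein behind it.
3. Look for KCl crystals, and tune the PEG until only the ATP sample scatters clearly. Leave PEG out if you get a good signal without it.
4. Hold your dilutions in tubes at 37 °C for three hours, including several below the expected threshold. Measure at 315 nm and revisit a few later to check that they have settled.
5. Subtract matching blanks and fit intensity against total protein C as I = b + m·max(0, C − Cc).

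Also pellet a PEG-free series and find the x-intercept of pelleted against total protein. The two values may well be close, but crowding can shift the threshold, so give both as apparent.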